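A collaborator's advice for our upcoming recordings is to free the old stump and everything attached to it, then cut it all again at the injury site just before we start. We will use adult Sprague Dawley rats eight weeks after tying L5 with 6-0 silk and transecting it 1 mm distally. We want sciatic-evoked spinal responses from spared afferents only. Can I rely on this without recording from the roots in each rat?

Yes. In this preparation, L5 axons detour around the silk, restoring conduction from the sciatic nerve by two weeks and reaching the foot by three to four. Severing the stump and all regrowth at the original site abolishes evoked L5 responses. Root recordings are needed when you want to treat L5 as disconnected without that cut.

What matters is a complete dissection, including the strand that emerges ventrally, just proximal to the knot. Free it under the microscope, cut it with the stump, and start recording.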